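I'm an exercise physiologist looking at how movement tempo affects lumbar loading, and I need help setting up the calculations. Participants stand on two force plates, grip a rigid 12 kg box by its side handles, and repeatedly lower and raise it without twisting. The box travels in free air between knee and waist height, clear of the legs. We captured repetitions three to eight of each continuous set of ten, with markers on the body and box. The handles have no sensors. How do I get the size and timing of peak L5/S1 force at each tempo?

Recordings like yours arise from a load that is acted on only by gravity and the hands. The box reverses direction in the air, and its initial pickup and final placement fall outside the captured repetitions. Its mass and acceleration therefore determine the total hand force throughout.

It would be different if the box landed on a shelf between repetitions. Weight would then transfer gradually, and mass-based forces could inflate peaks in the first and last quarters of handling by up to about 25%, drawing them towards the contacts. Such peaks need verifying with handle measurements or the maximum pelvis residual. You have no such contacts, so use the ordinary calculation.

1. Scale the body model to each participant and compute joint motion from the markers.
2. Reconstruct the path of the box's centre of mass, smooth it, and differentiate twice to get its acceleration, a.
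3. Apply F = −(m/2)(a − g) to each hand, with m = 12 kg and g pointing downwards at 9.81 m/s². Check the sign by confirming that zero acceleration gives about 59 N downwards per hand. Do not attach additional box mass.
4. Add the measured ground reactions, run inverse dynamics, and obtain L5/S1 force through your usual muscle and joint load analysis.
5. Inspect the vertical pelvis residual, the artificial force that balances the model. Its peak and root-mean-square should fall below 5% of the matching values for net external force. Reports on the accuracy of modelled hand forces are mixed, and this checks your own setup.
6. Separate repetitions at the top of the box's path. Take the maximum over each complete repetition and express its timing as a percentage of that cycle.
7. Average within each participant and tempo, then compare tempos. Describe the values as simulated joint forces, and keep peaks at the turnarounds, since the hands fully support the box there too.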